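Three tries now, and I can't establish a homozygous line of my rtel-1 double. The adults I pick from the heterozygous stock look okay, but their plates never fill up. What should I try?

Your double is probably synthetic sterile or maternal-effect lethal, so a homozygous line may be impossible. Homozygotes from heterozygous mothers can look fine thanks to maternal product, then leave no viable offspring. Loss of rtel-1 is known to be synthetically lethal with several repair mutations, including dog-1, mus-81 and him-6.

Keep it as a heterozygous stock, ideally over a fluorescent balancer, and pick fresh homozygotes for each experiment. The GFP-marked hT2 is a usual choice for chromosome I, but check whether your second gene needs its own balancer.

To see where it fails, single about 20 candidate L4s at 20°C alongside N2 and both single mutants. Transfer daily, score hatching 24 hours later, and check for adults after another three days. Genotype the mothers at both loci afterwards. No eggs means sterility, unhatched eggs mean embryonic lethality, and stalled larvae mean developmental arrest. If a single mutant also does unexpectedly badly, outcross it and rebuild. If nothing hatches and your stock uses nT1, rederive the double with another balancer or from unbalanced heterozygotes before calling it completely lethal. For some repair doubles, nT1 stocks may exaggerate lethality even after the balancer has segregated away, though that isn't established for rtel-1.

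If some offspring are fertile, the line may just be very slow, so try pooling 20 to 30 per plate at 15 to 20°C. Genotype any plate that suddenly thrives, since a stray heterozygote or a suppressor is likely. For large numbers, use RNAi or a degron against one gene in the other mutant.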